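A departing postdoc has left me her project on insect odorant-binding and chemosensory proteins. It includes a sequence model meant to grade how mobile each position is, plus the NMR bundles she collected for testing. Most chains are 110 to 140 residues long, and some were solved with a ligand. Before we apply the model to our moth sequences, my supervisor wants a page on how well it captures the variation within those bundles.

These proteins are mostly helices joined by loops. Calling every helix stiff and every connector mobile should already track the bundles, so beating zero correlation would tell me little. My page has to show whether her model improves on that guess.

To make the guess concrete, I will rank PSIPRED's sequence-based calls with coil highest, strand next and helix lowest. To remove rigid-body motion from the bundles, I will superpose overlapping ten-residue stretches and take each position's mean RMSD across them.

Next come tie-averaged Spearman correlations, one per method per protein. I will put the model-minus-guess differences through a Wilcoxon signed-rank test and quote their median. Without a significant advantage, I must write that we have shown nothing beyond secondary structure recognition.

My supervisor will also ask what a good score is. CABSflex, given one conformer from each bundle, should answer that. Around 0.7 counts as excellent, although I cannot assume that this carries over to our families. Both families contain disulfides, so I will inspect those, and any bound molecules, wherever the prediction runs backward.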